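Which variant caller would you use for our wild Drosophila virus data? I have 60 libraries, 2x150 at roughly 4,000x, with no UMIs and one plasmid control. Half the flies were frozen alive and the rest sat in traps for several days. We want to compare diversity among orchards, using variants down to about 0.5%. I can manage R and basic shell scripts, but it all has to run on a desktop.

I'd use LoFreq, which models base quality and runs comfortably on a desktop. However, 0.5% may be optimistic without UMIs or replicates, since no caller can reliably recognize reverse transcription or early PCR errors.

1. Trim with fastp and align with BWA-MEM to each sample's consensus, keeping common coordinates. Remove duplicates for shotgun libraries, or trim primers for amplicons.
2. Run lofreq indelqual with --dindel, then call with base quality 30 and mapping quality 20. Require 1,000x depth and ten supporting reads.
3. Process the plasmid identically and set your cutoff above its noise. That is a lower bound, because it skipped reverse transcription.
4. Compare trapped and frozen flies within orchards. Days in a trap degrade RNA, leaving fewer templates and distorting frequencies, which could matter more than the caller.
5. Calculate nucleotide diversity over sites covered in all retained samples, and model orchard with handling and viral load as covariates. If each orchard had only one handling method, compare only orchards handled alike.

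iVar is a good alternative for tiled amplicons, while deepSNV suits you if you prefer R and the plasmid closely matches your virus.

Before trusting 0.5%, remake about six libraries from RNA, covering both handling groups, and see where agreement breaks down. Failing that, check that your conclusions hold at 2% and in frozen flies alone.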